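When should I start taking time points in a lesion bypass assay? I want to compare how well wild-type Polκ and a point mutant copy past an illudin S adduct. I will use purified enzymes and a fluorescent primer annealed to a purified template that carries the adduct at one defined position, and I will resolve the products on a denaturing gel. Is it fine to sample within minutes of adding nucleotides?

Yes, sample right away. The illudin S experiment that calls for a wait is the fiber assay in living cells. In one human fibroblast line, PCNA-K164R cells look almost normal directly after treatment and show significant track shortening 3 h after washout, so the second label is postponed. That lag might reflect continuing adduct formation or a gradual buildup of stalled forks and the cell's response. The cause has not been settled.

Your adduct is already in the template, and your tube contains no cells or free drug. The polymerase meets the finished lesion as soon as it extends the primer, and leaving the enzyme for hours could simply cost you activity.

Equilibrate each enzyme with the primer-template, start the reaction with dNTPs and magnesium, and quench aliquots in formamide with EDTA. Run an undamaged template alongside, so that you can tell poor bypass from generally poor catalysis. Quantify the fraction of primer extended beyond the lesion, and compare the enzymes over the early, linear part of the time course.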